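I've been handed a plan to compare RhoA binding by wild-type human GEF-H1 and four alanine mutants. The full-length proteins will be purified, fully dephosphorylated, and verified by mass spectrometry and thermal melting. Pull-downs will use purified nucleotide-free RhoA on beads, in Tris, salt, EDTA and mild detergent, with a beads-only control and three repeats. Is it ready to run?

Reading lost binding as a lost contact assumes that the mutation hasn't also tripped some other control. With this protein in cells, that can be wrong. S399A raises phosphorylation of the inhibitory residue S886 and loses IKKε as a result, which is why a cellular scan needs matching S886A doubles and a phosphorylation blot.

My proteins do contain S886. But for it to mislead me, mutant and wild type would have to carry different amounts of phosphate there. They will all start with none, and the tubes hold neither a kinase nor ATP to add any. Doubles would only prevent a modification that can't occur.

The plan can go ahead with its five proteins. I'll use equal inputs, compare the bound fractions with wild type, and treat a well-folded mutant that binds poorly as evidence for a contact.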